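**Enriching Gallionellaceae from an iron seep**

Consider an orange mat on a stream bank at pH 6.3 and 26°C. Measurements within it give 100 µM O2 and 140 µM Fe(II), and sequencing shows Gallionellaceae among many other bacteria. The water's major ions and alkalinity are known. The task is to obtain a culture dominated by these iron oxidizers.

Field concentrations must occur where the cells accumulate. Semisolid overlays supply too little oxygen and iron for this mat. In liquid over a flat FeS plug, cells sink with their oxides onto a nearly anoxic surface. Therefore, provide an FeS-free shelf.

1. Match the medium to the seep's Na, K, Mg, Ca, pH and alkalinity. Include 0.2 mM ammonium, 0.3 mM phosphate, vitamins and trace metals.
2. Set 1–2 mL of sterile medium with 0.5% agarose in a 10 mL screw-cap tube.
3. Autoclave equal parts FeS suspension and medium with 1.3% agarose. Set 0.5–0.8 mL against one side at 45°, leaving part of the base bare.
4. Add 4 mL of liquid medium under air.
5. Follow shelf O2 and Fe(II) in sterile tubes for two weeks, adjusting plug size or liquid depth toward seep values.
6. Inoculate 100 µL of 10^-4 to 10^-6 mat dilutions, and incubate for 14 days in darkness at 26°C.

Experience comes from few sites, so confirm enrichment in shelf precipitates by qPCR for Gallionellaceae and total bacteria.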